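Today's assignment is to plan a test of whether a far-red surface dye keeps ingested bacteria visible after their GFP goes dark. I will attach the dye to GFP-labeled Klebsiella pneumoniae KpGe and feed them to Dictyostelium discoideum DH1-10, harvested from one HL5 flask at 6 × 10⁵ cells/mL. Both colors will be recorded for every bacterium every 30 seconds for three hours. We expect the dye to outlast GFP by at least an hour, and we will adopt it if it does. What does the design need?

I remember that the baseline in this assay deserves thought. In DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL, ingested KpGe lose GFP fluorescence with a half-life of roughly a quarter of an hour, whereas a few minutes is expected of sparse cultures. That matters when separately grown cultures are compared, or when a fast control leaves little room to see even faster killing.

Neither applies to my job. Both signals come from the same bacterium inside the same amoeba, so they share one culture history, whatever it is that sets the killing rate. I am also looking for a delay of an hour or more, which early loss of GFP cannot conceal.

I will follow about 30 bacteria per session and note when each color disappears. Where the dye is still visible at the end of tracking, I will record the gap as a minimum. I will repeat on independent days and treat days as replicates. The flask at 6 × 10⁵ cells/mL will do, and I can book the microscope now.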